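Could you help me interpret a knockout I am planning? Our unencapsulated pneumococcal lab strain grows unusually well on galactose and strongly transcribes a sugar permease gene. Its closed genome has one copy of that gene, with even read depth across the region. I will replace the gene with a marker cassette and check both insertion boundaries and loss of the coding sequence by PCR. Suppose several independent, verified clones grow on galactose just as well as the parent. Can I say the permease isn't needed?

Yes. An unchanged phenotype can mislead when a pneumococcal gene lies in a tandem duplication with a strongly transcribed junction. There, a cassette matching both copies can be recovered in the first copy every time, leaving the second untested.

Your genome has one copy, and your PCRs will show that it is gone, so an ordinary verified knockout is enough. Grow the clones beside the parent in the same medium. If the curves match, conclude that this permease is not required for growth on galactose under those conditions.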